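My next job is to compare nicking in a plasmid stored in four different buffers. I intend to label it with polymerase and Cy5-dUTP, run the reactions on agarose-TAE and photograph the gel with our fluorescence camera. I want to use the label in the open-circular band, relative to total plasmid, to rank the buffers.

I can't assume that band's glow is incorporation. Limited experience on 1% agarose-TBE shows fluorescent impurities at or near genomic DNA, consistently with CF680R-dUTP and in some Atto680-dUTP batches. Whether my dye, plasmid and gel behave similarly is open.

For each batch, I'll run plasmid with the usual dye and no polymerase, unpurified, beside my dimmest sample. If its background is comparatively negligible, I'll load directly. Otherwise, I'll try P30 spin columns on all stopped reactions, and rank the buffers only once a column-treated no-polymerase control comes out clear.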